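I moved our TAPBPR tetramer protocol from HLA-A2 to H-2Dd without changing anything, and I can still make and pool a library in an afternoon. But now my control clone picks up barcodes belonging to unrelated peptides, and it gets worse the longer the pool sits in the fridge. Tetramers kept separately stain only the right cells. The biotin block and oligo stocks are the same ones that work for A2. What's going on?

Most likely, your loading step is too short for H-2Dd, and carried-over TAPBPR is swapping peptides within your pool. A2 can release TAPBPR within an hour, but Dd loads slowly even with a high-affinity peptide, and washing cannot remove chaperone that is still bound. Your clone's peptide then loads onto tetramers carrying other barcodes. Uncatalysed exchange into poorly loaded Dd is the runner-up, while barcode swapping is unlikely with those stocks.

To check, mix cognate PE tetramer with irrelevant APC tetramer overnight, and compare with a fresh mix. If the clone gains APC staining, scrambling is happening without any need for barcodes. On a gel of the washed tetramers, look for TAPBPR at roughly 45 to 50 kDa, beside a no-peptide control.

For the next library:

1. Load overnight at 4 °C with a tenfold molar excess of peptide, since peptide binding is what releases TAPBPR. Don't count on more peptide or warmth to replace the time.
2. Wash each tetramer separately on a 100 kDa filter, to at least a thousandfold dilution, to remove free peptide and released TAPBPR. Pool only preparations that have lost the TAPBPR band.
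3. If TAPBPR persists, extend loading, check that the peptide binds and wash again. Failing that, deplete it through its affinity tag, or purify the loaded monomer by size exclusion. Avoid Strep-Tactin, which also binds biotinylated protein.
4. Store tetramers separately, pool on ice just before staining, and wash the cells promptly.

If swapping continues without TAPBPR, check loading by thermal melt and stain weak binders separately, or use conventionally refolded monomers for them. Discard the stored pools, because cleanup cannot unscramble them, and confirm earlier hits with individual tetramers.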